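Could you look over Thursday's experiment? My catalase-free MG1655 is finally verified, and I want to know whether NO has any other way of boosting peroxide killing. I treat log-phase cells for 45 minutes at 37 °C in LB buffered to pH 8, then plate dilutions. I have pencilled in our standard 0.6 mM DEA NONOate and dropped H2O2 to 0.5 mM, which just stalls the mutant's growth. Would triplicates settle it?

That run would probably show little extra killing, and you would wrongly name catalase as the only target. Replicates cannot fix this. NO also promotes Fenton damage by blocking respiration, but that takes only about 0.03 mM donor. Your standard dose earns its advantage by inhibiting catalase. Without the enzyme, the surplus mostly protects, possibly by binding iron, although that mechanism is unproven.

Make 0.06 mM donor with 0.5 mM H2O2 your priority, even if that donor dose looked feeble in the parent. Around it, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM peroxide.

Convert counts to surviving fractions, S, and plot I = log10[S(both)/(S(donor) × S(H2O2))] against donor dose. At your chosen peroxide level, expect negative values, meaning sensitization, at 0.06–0.15 mM, fading toward zero at 0.6 mM.

These doses rest on one background and medium, so check with an oxygen electrode where respiration stops in your tubes. Report no detectable additional target only if the entire grid lacks sensitization.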